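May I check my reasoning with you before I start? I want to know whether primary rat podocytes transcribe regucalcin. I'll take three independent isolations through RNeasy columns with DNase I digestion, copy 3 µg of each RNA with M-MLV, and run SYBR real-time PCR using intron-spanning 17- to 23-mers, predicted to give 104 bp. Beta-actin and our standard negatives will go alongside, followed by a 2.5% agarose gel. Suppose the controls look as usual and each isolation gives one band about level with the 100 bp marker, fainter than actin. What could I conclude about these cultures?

With a product this small, the first thing I would consider is primer-dimer, since SYBR reports any double-stranded DNA. However, two primers of 17 to 23 bases would normally give a dimer of roughly 30 to 45 bp. It would need to be more than twice that length to sit beside the 100 bp marker, and a 2.5% gel separates those sizes easily. Dimers also tend to be strongest without template, so clean negatives would make this explanation very unlikely. Genomic DNA is similarly unconvincing, given both DNase digestion and intron-spanning primers.

The other question is which cells supply the RNA. Proximal tubule expresses regucalcin strongly, and glomerular preparations can carry some tubular fragments, so a small minority of cells could contribute a detectable signal. How much depends on the purity of your outgrowths. That would matter for assigning the transcript to podocytes specifically, for which you would want co-localization with a marker such as WT1, but it would not undermine its detection in the cultures.

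You could therefore conclude that your primary podocyte cultures reproducibly express regucalcin mRNA. A single band about level with the 100 bp marker is just what a 104 bp product should give, and sequencing it once would formally confirm its identity. The fainter band is compatible with lower abundance than actin, although end-point brightness also depends on product length and the reaction plateau, so your Ct values are the better guide. Your plan is sound for the question you are asking of these cultures.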